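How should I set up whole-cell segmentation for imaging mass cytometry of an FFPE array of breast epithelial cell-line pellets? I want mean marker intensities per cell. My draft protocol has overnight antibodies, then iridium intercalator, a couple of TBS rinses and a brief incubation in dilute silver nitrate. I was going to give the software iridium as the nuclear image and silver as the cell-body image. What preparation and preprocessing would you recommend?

Each channel records its metal wherever that metal sits, whether in a cell or in a deposit on the section. When pellet sections receive iridium, TBS and then silver nitrate, flakes containing both metals form, probably because the stains precipitate together. Both of your segmentation inputs would therefore show the same false objects, even though cells and nuclei remain visible.

Leave out the silver and build the cell-body image from antibodies:

1. Keep iridium as it is, and include cytoplasmic and membrane markers that stain your lines well.
2. For each of those channels, subtract the 0.5th percentile, divide by the difference between the 99.5th and 0.5th percentiles, and clip to 0–1.
3. Average the scaled channels and check that every pellet is covered.
4. Segment using this average and iridium.

If you need silver for something else, first compare adjacent sections with iridium only, silver only after TBS, both with intervening TBS, and both with intervening thorough water washes. Overlay the metals, and add silver to the array only if those controls show a flake-free combination.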